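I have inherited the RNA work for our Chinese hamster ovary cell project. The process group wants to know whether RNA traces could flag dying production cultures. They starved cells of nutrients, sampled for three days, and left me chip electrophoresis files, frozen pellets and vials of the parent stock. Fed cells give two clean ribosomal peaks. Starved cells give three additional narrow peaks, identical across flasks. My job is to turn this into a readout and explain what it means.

These traces arise because the chip separates RNA by size, so broken rRNA appears between 28S and 18S and below 18S. In clean mammalian cells dying from chemotherapy or various other stresses, that material is typically diffuse. Mycoplasma can turn it into a few neat bands, so an assay built on my three peaks might depend on an infection. Matching flasks are no reassurance when they share a stock, and infected controls can have intact RNA.

My first job is therefore Mycoplasma PCR on those very pellets. Until then, I will label the peaks as possibly caused by contamination and offer no mechanism. If it is positive, I will repeat the starvation with clean cells, or cured cells that I have retested. Peaks giving way to a smear would implicate infection. Peaks that persist would deserve study, since apoptosis and antiviral responses can also yield discrete fragments. Evidence for the infection effect is narrow, so I need that comparison in hamster cells.

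Next I will vary the severity and length of starvation, extracting fed controls in the same batch. Smearing that grows with stress beside intact controls argues against bad handling.

My disruption index will be total abnormal area divided by the sum of the 28S and 18S areas, with fixed boundaries and diffuse signal included, normalized to matched controls. It may differ from published values, which use proprietary software. I want conditions leaving more than about 5 ng/µL of RNA, and I must report unscorable samples, since omitting them understates damage.

Northern probes against both ends of 28S will check origin, because bacterial rRNAs near 1.5 and 2.9 kilobases could pass for fragments. Even hamster-derived pieces could reflect infection.

Finally, I will confirm death through counts below starting numbers, failed regrowth after refeeding, and increased sub-G1 DNA. If these agree in clean cultures, I can report disruption as associated with death, naming no nuclease. A low index will not prove survival.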